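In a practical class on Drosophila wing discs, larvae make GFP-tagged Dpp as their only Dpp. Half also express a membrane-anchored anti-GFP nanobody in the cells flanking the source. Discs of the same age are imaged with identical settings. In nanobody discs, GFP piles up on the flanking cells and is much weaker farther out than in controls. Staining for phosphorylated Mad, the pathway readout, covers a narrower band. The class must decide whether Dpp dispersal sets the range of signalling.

The pile-up of GFP on the flanking cells is the observation to hold on to while answering these questions.

**1. When does a nanobody experiment mislead, and does that apply here?**

It misleads when capture is assumed from the tag alone. A trap that holds one ligand can fail with another, as the worm muscle Morphotrap does with EGL-17::YPET. A normal phenotype could then be mistaken for evidence that dispersal is unnecessary. In that case, one would express the ligand's own receptor isoform in a bystander tissue and verify capture again. These discs show accumulation where the nanobody is expressed and less ligand beyond it. The trap works, so the class should use it as planned.

**2. How should the discs be analysed?**

First, project the same depth of tissue from each disc and subtract background. Second, draw a strip of fixed width perpendicular to the source, at the same place in every wing pouch. Third, plot GFP and phosphorylated Mad against distance from the source edge. Fourth, compare GFP at equal distances beyond the trapping cells, because ligand levels fall with distance even in controls. Fifth, measure the width of the phosphorylated Mad band with one threshold for all discs. Finally, compare the groups with a Mann–Whitney test, using one disc per larva as the unit.

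**3. What may the class conclude?**

If the measurements bear out the images, the ordinary reading is right. Holding Dpp near its source reduces the supply to distant cells and shortens the range of signalling, so dispersal is needed for the normal range. Some distant signal may remain, because a trap need not catch every molecule, and that would not overturn the result. The conclusion concerns signalling at this larval stage. Any claim about the adult wing requires scoring adult wings.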